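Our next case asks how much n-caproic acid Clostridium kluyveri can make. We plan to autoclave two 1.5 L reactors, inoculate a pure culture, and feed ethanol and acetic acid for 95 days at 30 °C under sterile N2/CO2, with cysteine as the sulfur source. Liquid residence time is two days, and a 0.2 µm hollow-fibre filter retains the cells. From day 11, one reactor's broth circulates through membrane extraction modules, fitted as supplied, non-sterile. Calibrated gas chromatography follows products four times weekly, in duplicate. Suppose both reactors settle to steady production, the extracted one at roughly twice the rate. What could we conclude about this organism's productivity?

Your chromatography will tell you how much caproic acid each reactor makes, but attributing it to one organism requires the cultures to stay pure. Autoclaving does not protect a reactor once its broth passes through non-sterile modules. These have a large surface for biofilm and will be connected for 84 days at 30 °C. The 0.2 µm filter retains intruders along with your cells, so even slow growers escape the two-day washout. Unless the modules sit entirely behind an intact sterile barrier, I would expect contamination.

Would it matter? Anoxic ethanol and acetate medium is selective, and using cysteine rather than sulfate limits sulfate reducers, so C. kluyveri would probably remain the main caproate producer. However, cysteine, dead cells, ethanol, and the hydrogen it releases together with your CO2 can all feed other anaerobes. These could divert ethanol, supply acetate or lower hydrogen pressure, shifting production in either direction while it still looked steady. That exposure falls mainly on the extracted reactor, so it does not cancel.

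Relief of product inhibition could well explain the doubling. However, retained biomass may also differ, so twice the rate per litre need not mean twice the rate per cell.

You could conclude that a reactor inoculated with C. kluyveri, and probably containing a mixed culture, produced about twice as fast with extraction. You could not report that as the pure organism's productivity. For that, chemically sterilize the modules and loop, measure biomass, and check broth from both reactors over time, plus module biofilm, by microscopy and 16S sequencing.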